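A hasty reader, seeing no change after knockdown of the chromatin enzyme NSD1 in HepG2 liver cancer cells, would conclude that another enzyme covers for it. Yet this line contains almost no NSD1 messenger RNA. There was probably little to remove, and the result says little about normal liver.

Worm geneticists face a related difficulty. Two copies of a transgene used to activate egg-laying neurons with light can, for unknown reasons, disturb those neurons' development. If a mutant is especially susceptible, it seems to have a signaling defect, even against controls with the same transgene. In both cases, a property of the stock is credited to the gene under test.

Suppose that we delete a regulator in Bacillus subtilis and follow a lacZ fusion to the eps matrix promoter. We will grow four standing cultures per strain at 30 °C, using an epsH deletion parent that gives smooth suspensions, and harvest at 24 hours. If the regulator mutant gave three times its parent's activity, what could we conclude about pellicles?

Here too the comparison takes place entirely within an altered stock. A shared alteration cancels only if it leaves the response to the tested mutation unchanged. Like HepG2, this parent lacks part of the system being studied, and like the worm transgene, its alteration is a convenience that may affect mutant and control unequally. We could conclude only that the regulator lowers promoter activity when polysaccharide synthesis is broken.

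Deleting a matrix gene can change a regulator's apparent effect on that locus. In Vibrio fischeri, it can produce a roughly twofold effect that nearly vanishes in matrix-producing cells. That is grounds for suspicion in Bacillus, although it predicts neither size nor direction.

Assay the reporter in wild type, the regulator mutant, the epsH mutant and the double mutant together, in standing culture. Homogenize whole cultures, and if clumps persist, lyse thoroughly and normalize every strain to total protein. Compare the fold change and absolute difference between backgrounds, and draw conclusions about pellicles from the pair with epsH intact.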